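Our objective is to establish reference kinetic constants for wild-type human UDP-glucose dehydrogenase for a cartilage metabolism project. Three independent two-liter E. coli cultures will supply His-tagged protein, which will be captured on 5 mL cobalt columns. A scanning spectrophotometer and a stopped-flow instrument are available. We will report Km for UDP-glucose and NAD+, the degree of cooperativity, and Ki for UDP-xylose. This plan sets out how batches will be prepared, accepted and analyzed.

**Preparation.** Every batch will be stripped of UDP-4-keto-xylose, a host inhibitor that remains bound through conventional washes, dialysis and gel filtration. Left in place, it causes a lag and overstates both Km values. Gel purity and specific activity cannot detect it, and replicate batches would share the bias.

Loaded columns will be washed to baseline with three solutions in 50 mM Na/K phosphate, pH 7.8: first 300 mM NaCl with 5 mM imidazole, next 1 M NaCl, and last 10% glycerol. The essential wash follows, using **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, continued until the nucleotide peak at 260 nm has cleared. We will initially prepare 100 mL per column, without glycerol, which would bind borate and lower the pH. Protein will be eluted in phosphate with 300 mM imidazole and dialyzed.

**Acceptance.** We will record the spectrum of imidazole-free protein near 7 mg/mL, then that of its supernatant after one minute of boiling, cooling and centrifugation. With absorbances normalized to 1 cm, occupancy equals (supernatant A262/9,820) divided by [(original A280 − supernatant A280)/50,600]. Batches not close to zero will receive more borate washing.

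Each batch must also run without a lag in stopped flow at 340 nm, using 100 nM enzyme, 400 µM UDP-glucose and 5 mM NAD+ at pH 7.5 and 25 °C. A five-minute preincubation with 1 µM UDP-xylose must restore the lag.

**Fitting.** Steady-state rates will be taken after any lag and before 10% substrate depletion, then fitted to the Hill equation. Mild negative cooperativity for NAD+ is expected even in clean enzyme. For Ki, at least three UDP-glucose saturation curves at different UDP-xylose concentrations will be fitted globally with apparent Km = Km(1 + [I]/Ki), allowing each curve its own Hill coefficient. Inhibitor concentrations will bracket an anticipated Ki of roughly half a micromolar.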